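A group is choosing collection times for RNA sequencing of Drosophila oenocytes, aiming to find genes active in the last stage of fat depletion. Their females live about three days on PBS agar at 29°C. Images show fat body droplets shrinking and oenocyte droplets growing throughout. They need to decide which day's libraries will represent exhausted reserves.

Each recorded death comes from whichever limit a fly reaches first. Let R be the time its fuel could last and M the time it tolerates the medium. Survival is roughly T = min(R, M), so T only sets a lower bound on R. On PBS the gap can be days, and droplets shrink under either limit. Day-three libraries may therefore capture the middle of depletion.

To sample later, raise M without feeding the flies. Prepare 2% agar with the holidic diet's acetate, phosphate and bicarbonate buffer and its calcium, magnesium, iron, zinc, copper and manganese salts, all at standard strength. Leave out everything else. Fasts can then reach about ten days at the upper end.

This exposes a reversal: oenocyte lipid falls after its early rise, and small droplets appear in neighbouring fat body after about day five. Provisionally collect on days zero, three, five and seven.

Because supporting evidence is sparse, first pilot survival against PBS, water agar and acetate-free mineral agar at matched pH. Adjust the dates accordingly, and label a library "exhausted" only if triglyceride and glycogen assays agree.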